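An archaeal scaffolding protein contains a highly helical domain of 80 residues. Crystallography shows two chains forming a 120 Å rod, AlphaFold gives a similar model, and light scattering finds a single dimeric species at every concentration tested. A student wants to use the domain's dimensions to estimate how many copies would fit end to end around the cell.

Is 120 Å established in solution? No. Two hairpins have the same mass, and crystal and prediction can share a wrong packing.

What should the student measure? Size-exclusion-coupled small-angle X-ray scattering gives the intensity curve I(q). The distance distribution's endpoint gives length, and fitting ln[qI(q)] = constant − q²Rc²/2, with qRc below 1.3, gives the cross-sectional radius Rc.

What would change the estimate? A length near 60 Å with Rc of 10–14 Å, instead of 8–9 Å, suggests a folded-back four-helix dimer, roughly doubling the copies needed.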